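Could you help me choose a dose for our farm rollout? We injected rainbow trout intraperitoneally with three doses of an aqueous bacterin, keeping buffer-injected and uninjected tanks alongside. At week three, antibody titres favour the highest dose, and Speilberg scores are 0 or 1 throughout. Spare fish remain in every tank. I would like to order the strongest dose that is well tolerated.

Your only evidence of tolerance is essentially an adhesion score. Speilberg counts pigment only at grades 5–6, yet trout given aqueous bacterins can develop pigment without adhesions. Before ordering, sample every tank now and around week ten. Note distension before opening, then record fluid. Grade pigmentation and adhesions separately (0 none, 1 single, 2 moderate, 3 extensive), checking the fat beneath the injection site. Stain that site, anterior kidney, spleen, liver and heart with martius scarlet blue, because no gross score detects microscopic fibrin. Then weigh titres against each dose's excess of findings over controls.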